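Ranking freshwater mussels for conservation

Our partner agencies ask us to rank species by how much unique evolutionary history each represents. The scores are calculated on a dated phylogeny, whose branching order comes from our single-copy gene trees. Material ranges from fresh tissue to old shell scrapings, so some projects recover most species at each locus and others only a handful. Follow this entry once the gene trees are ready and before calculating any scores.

1. Measure each gene's missing fraction and taxonomic spread, because both affect which method works.
2. For scattered absences up to 60%, use hybrid weighted ASTRAL, which discounts unreliable quartets. Between 60% and 80%, compare it with ASTRAL-III, because the crossover is uncertain.
3. From roughly 80%, its advantage can reverse, so run Asteroid, unweighted ASTER and ASTRAL-III. Above 90%, give ASTRAL-III Asteroid's splits, since it can otherwise become unreliable.
4. For clade-restricted loci, prefer support-weighted ASTRID, which tolerates nearly half missing.
5. Score species on each alternative tree, because these thresholds are approximate and misplacements can change priorities.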